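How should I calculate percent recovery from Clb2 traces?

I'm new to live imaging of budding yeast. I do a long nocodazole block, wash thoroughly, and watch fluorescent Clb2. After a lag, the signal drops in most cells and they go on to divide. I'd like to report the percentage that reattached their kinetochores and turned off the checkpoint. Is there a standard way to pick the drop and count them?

You can pick the drop, but all it gives you is APC/C activation. Quite possibly most of your dividing cells slipped out while the checkpoint was still signalling, so your percentage could be two or three times too high. The lag doesn't rule that out, and neither does thorough washing. Washing may actually contribute: kinetochores take up to an hour to reattach, and modelling suggests that once few remain free, random fluctuations can trip APC/C.

If you can't repeat the experiment, call the event Clb2 degradation onset, and say that attachment wasn't measured and slippage may dominate. Otherwise, film Mad2-GFP with Clb2-mCherry, beginning in G1 and taking around eleven Mad2 slices 0.3 µm apart.

For Clb2, remove background, average over mother and bud together, smooth the curve, and find where it turns down for good. Give separate counts for cells that stay arrested or shed less than half their signal within 90 minutes.

For Mad2, run deconvolution, a maximum projection and a Laplacian-of-Gaussian filter, then use the cell's brightest value as its index. Your cutoff is 1.1 times the top G1 index.

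Now comes the part that matters most. Look up the index in the frame where Clb2 starts down. A cell over the cutoff slipped, and a cell under it belongs in your recovery count. Make sure slightly different cutoffs tell the same story. If you also want Mad2 amounts, add up 5×5 pixels around the spot on an average projection, skipping deconvolution. Earlier slippers generally have more.

Mad2 is only a proxy, so cross-check with a labelled chromosome. If it missegregates at frequency p, then 1 − (1 − p)^16 estimates the share of haploid cells with any error, assuming chromosomes behave alike and independently. A value near your slippage fraction is reassuring, though it can't show that each slipper made an error. Should you try mild Mad2 overexpression, which reduces errors but delays exit, rely on this chromosome assay, because untagged Mad2 hides the GFP spot.

My rough figure comes from one yeast washout protocol, so trust your own count over it.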